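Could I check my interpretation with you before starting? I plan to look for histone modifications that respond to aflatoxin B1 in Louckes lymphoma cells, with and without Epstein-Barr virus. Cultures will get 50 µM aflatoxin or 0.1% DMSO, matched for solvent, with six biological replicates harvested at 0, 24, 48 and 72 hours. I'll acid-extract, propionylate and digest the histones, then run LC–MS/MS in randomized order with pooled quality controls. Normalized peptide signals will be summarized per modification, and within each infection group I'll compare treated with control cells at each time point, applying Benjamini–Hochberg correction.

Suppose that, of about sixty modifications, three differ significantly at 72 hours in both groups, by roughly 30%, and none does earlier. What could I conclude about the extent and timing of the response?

Your time-matched controls remove drift shared by both arms, but I would ask whether it really is shared. If 50 µM aflatoxin slows division, treated cells will differ in density, cell-cycle distribution and histone age by 72 hours. Slowly accumulating methyl marks could plausibly shift by 30% that way, and neither matched DMSO nor pooled controls would cancel it. Cell counts, viability and DNA profiles would help you judge this.

The larger problem is what the separate tests can miss. Assuming roughly 10–15% variation between replicates, six per arm gives a standard error of about 6–9% on each difference. After correction across sixty modifications, you would need a change of roughly 20–35% to detect it. A steady response reaching 10% at 24 hours, 20% at 48 and 30% at 72 could therefore give exactly your result, while many smaller responses went unnoticed.

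You could conclude that at least three modifications differ by 72 hours in both infection groups, possibly through altered growth and probably with somewhat overestimated effect sizes. You could not conclude that only three respond, or that the response starts after 48 hours. Fit all time points together with a treatment-by-time term, and report confidence intervals showing how large the earlier or undetected changes could be.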